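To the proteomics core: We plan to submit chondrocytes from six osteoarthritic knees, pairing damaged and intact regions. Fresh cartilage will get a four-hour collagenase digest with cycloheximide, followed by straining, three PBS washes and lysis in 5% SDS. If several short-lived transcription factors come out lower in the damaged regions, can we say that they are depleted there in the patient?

Thanks for the details. Your cells remain alive for hours between sampling and lysis, with only one of their activities blocked. Disturbed cells respond through whatever machinery still works, so even a treatment meant to hold them steady can shift their state. People who stall ribosomes to preserve their binding partners find that strong or prolonged treatment can reduce the signal, probably by provoking a stress response.

In your digest, signalling and degradation would continue while replacement stopped. Short-lived factors would read low, and if cells from damaged regions degraded them faster, you would see a deficit that needn't exist in the knee. You couldn't tell those explanations apart.

Please drop the cycloheximide and lightly fix the cartilage before any enzyme touches it. Put about 1.5 g of fresh fragments in 0.1% paraformaldehyde for 2 hours at 4°C. Avoid histology's 4%, which may hinder digestion and extraction. Wash in PBS, then digest at 37°C in 0.1% pronase for an hour and 0.1% type I collagenase overnight. The cells still come free, and from the washed, frozen pellets we should quantify about 7,000 proteins.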